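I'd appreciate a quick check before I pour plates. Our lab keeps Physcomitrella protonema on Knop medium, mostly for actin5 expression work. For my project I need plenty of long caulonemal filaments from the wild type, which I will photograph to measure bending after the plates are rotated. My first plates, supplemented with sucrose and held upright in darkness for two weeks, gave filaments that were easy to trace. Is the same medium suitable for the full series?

Yes, keep it. Sugar becomes a problem when your colleagues grow moss to extract an actin5-driven protein, because 1% glucose or sucrose can wipe out most of their product in a few weeks even as caulonema forms. Your wild type has no recombinant product to lose, and the filaments themselves are what you measure. They also need supplied carbon to keep growing in darkness. Use the same sucrose concentration throughout, grow replicate plates upright, rotate them at the same age, and photograph them after a fixed interval.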